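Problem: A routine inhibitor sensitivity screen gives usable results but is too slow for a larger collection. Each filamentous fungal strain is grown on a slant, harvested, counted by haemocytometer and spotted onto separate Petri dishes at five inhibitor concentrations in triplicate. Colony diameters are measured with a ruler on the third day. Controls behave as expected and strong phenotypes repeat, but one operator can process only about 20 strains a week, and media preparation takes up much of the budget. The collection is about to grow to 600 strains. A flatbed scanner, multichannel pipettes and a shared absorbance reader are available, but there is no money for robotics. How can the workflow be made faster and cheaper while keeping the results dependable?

Switch to a two-stage screen: test all 600 strains at two doses on agar arrays and in 96-well plates, then use your existing assay only on the hits. Dropping the dose series and individual spore counts saves most of the work. Don't discard strains on absorbance alone, since a mutant sensitive on agar can look normal in liquid, as can happen with furfural in Neurospora.

- Grow strains on small agar volumes in deep-well blocks, harvest in dilute Tween with a multichannel, and freeze replicate glycerol plates so this is done only once. Keep heavy sporulators covered to limit cross-contamination.
- Estimate spore density by absorbance, calibrated against a few haemocytometer counts. Within about twofold is usually adequate. Handle poor sporulators separately.
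- Use untreated controls and doses that inhibit the parent by about 30% and 60%, calibrated separately in each format.
- Spot arrays on rectangular agar plates with a colony restrictor such as Triton X-100, checking that it doesn't alter sensitivity. Scan daily and measure in ImageJ, scoring lag and extension separately.
- In liquid, inoculate 150 to 200 µL at roughly 10,000 to 100,000 spores per mL, filling edge wells with water. Incubate unshaken in a humid box and read at 600 nm twice daily, scoring before controls plateau.
- Include parent, known sensitive and blank positions on every plate. Normalise each strain to its untreated growth, then to the parent.

Two independent runs need about 75 microplates, plus the arrays. First pilot 20 previously scored strains, including weak phenotypes, in both formats, since they may or may not disagree for your fungus and inhibitor. If liquid adds nothing, or clumping or surface growth makes absorbance unreliable, use agar alone. Then retest the top 5 to 10% generously, confirming hits in the format that revealed them.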